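A growing population comes to be dominated by its least burdened members. Yeast struggling on an essential gene split between two plasmids can regain the complete protein overnight in nonselective medium. Cells that reassemble the gene probably outpace the others, making the split seem mild.

Among cultured cells given a gene editor with polyethylenimine, the edited share can fall although the edit is harmless. Edited cells probably absorbed the most toxic reagent and lag behind. Either way, a late sample misrepresents the initial effect.

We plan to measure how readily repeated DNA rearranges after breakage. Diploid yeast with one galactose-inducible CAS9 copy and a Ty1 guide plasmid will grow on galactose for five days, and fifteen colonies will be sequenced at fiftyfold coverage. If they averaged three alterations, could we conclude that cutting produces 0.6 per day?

This sample is also taken after the burden has sorted the cells. Those that keep cutting mostly die, and the counterparts of the repaired yeast and lightly dosed cells are survivors without CAS9. Their effective exposure is unknown, so dividing by five days would badly understate the rate.

Nor did they simply avoid damage. Cutting probably drives the loss of CAS9, and three alterations is also what a few hours produces. The remaining days chiefly cost viability.

Keep and genotype these clones, tallying the selected CAS9 loss separately. For a rate, induce for two to four hours, move to glucose and remove the guide plasmid. Divide events by clones sequenced, treating the result as an approximate rate for one division.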